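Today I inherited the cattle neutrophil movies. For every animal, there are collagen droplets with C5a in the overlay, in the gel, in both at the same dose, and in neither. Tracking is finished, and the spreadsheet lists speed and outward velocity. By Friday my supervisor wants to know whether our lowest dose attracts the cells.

I'm tempted to treat the matched-dose droplets as my directional zero. Yet collagen might bind C5a, leaving less free inside, and subtracting the resulting drift could erase much of a weak response. That mechanism is unproven, so I'll inspect those droplets for drift and list it separately.

Their main job is to show how much speed rises above untreated levels. To measure attraction, I'll take each animal's overlay-only outward velocity minus its untreated value, which should be about zero. Then I'll confirm that cells head inward when only the gel received C5a.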